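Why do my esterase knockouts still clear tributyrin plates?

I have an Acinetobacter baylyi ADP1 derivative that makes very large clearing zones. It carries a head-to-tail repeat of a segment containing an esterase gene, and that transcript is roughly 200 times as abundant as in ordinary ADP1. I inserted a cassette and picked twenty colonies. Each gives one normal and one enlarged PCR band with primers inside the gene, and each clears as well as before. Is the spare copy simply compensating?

The 200-fold rise in transcript stands out, because an extra equivalent copy should give only about twofold. One copy may be doing nearly all the work, and your PCR cannot tell whether you ever hit it. Knockouts of identical copies can be recovered so unevenly that all twenty colonies could be the same kind of mutant.

Look at the sequence first. The leading copy usually retains its normal upstream region, while the trailing one sits behind the new junction. Check there for a heavily transcribed gene facing the esterase gene with no terminator between them.

Then do the essential experiment, which is assigning every cassette to a copy. Use a reverse primer downstream of the insertion site in two reactions. A forward primer upstream of the whole repeat reports on the leading copy, and one spanning the junction reports on the trailing copy. The enlarged product identifies the disrupted gene. Run the parent alongside, and verify that each clone still has the duplication.

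Count about a dozen clones from independent transformations, since your twenty may include siblings. If both classes appear, compare their clearing zones. If one is absent among n clones, its share q has a 95% upper limit of 1 − 0.05^(1/n), which is 22% for twelve. Finding it with 95% confidence takes ln(0.05)/ln(1 − q) clones, or 59 if its share is 5%. The share might also be zero, so I would try a homology arm anchored in sequence unique to that position. That fix is unproven, and the same PCRs will show whether it worked.

Meanwhile, compare reporters with no promoter, the native promoter, and the junction region plus that promoter. Check that they grow similarly, since burden can skew the signals. A stronger junction reporter points to the trailing copy, although necessity still requires a knockout. For now, claim dispensability only for a copy you actually disrupted, and do not call a missing mutant lethal.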